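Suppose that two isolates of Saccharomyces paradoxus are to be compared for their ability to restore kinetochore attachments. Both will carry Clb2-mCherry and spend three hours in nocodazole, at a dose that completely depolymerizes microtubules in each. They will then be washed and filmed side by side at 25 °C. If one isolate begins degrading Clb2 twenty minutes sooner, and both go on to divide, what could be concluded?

Unequal initial damage is the obvious objection, but complete depolymerization gives both isolates the same starting point.

The harder problem is that speed of restarting is being used to rank speed of repair. A system may restart sooner because it mends faster or because it tolerates more unfinished work, and the restart time looks the same in either case.

Here the unfinished work is unattached kinetochores, and the restart is APC/C activation. An isolate that escapes its checkpoint more readily would be credited with better reattachment, even if it segregated chromosomes less accurately.

In the close relative S. cerevisiae, Clb2 decline after release from a long nocodazole arrest does not establish checkpoint satisfaction. About 60% of complete degraders can start while Mad2 remains localized, and successful division does not exclude this. The arrest probably grows vulnerable to fluctuations as attachments accumulate. Similar behaviour in S. paradoxus is plausible, but needs checking.

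The supposed result therefore supports only "earlier onset of Clb2 degradation, attachment unknown". To go further, film Mad2-GFP with Clb2-mCherry from G1 in both isolates. Give each its own localization threshold, starting at 1.1 times its highest G1 index and testing nearby values, and classify cells at degradation onset. Faster reattachment should appear as earlier Mad2 clearance ahead of Clb2 loss, whereas readier slippage should appear as more onsets with Mad2 still present. Check either interpretation by following a marked chromosome through division.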